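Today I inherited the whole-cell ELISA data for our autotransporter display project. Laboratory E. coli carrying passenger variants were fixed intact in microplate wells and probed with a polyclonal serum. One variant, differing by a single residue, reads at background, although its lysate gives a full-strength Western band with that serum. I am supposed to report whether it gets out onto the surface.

My plate reading depends on epitopes accessible after folding and fixation. One substitution can apparently conceal them on an exported, functional passenger, while denaturation restores binding on a Western. I therefore need independent evidence.

I'll digest unfixed, intact cells (10^9/mL) with proteinase K (20 µg/mL, 37°C), stop the reaction, and blot alongside undigested cells. If the variant disappears like wild type while a protease-sensitive periplasmic control survives, it is exported. Before reporting failure, I'd need protection that ends on permeabilization, no surface staining of an added tag, and no shedding.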